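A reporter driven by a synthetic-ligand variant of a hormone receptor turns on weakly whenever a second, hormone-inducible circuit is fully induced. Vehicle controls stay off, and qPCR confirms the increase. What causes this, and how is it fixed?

The likeliest cause is that the engineered receptor still responds weakly to the natural hormone. Binding pocket mutations often reduce the original affinity without abolishing it, so a dose that saturates the second circuit can partly activate the variant.

To check, titrate the hormone on cells carrying only the variant and its reporter, with the synthetic ligand as a positive control. If the reporter rises, use the lowest hormone dose that adequately induces the second circuit, and reduce variant expression if necessary. Full induction often needs less hormone than the standard protocol uses, so plot both dose responses together to find the window.

If the reporter rises only when the second circuit is present, test again without the variant receptor. A signal that persists suggests the second activator recognizes the reporter's response elements, which calls for a different DNA-binding domain and matching sites. If the cassettes are adjacent, it could instead be read-through or enhancer spillover, fixed by separating them or adding a strong terminator and insulator. A signal that needs both receptors suggests heterodimers or a shared binding partner.

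If no dose separates the responses, switch to a more selective variant or move one circuit to an unrelated inducer, such as doxycycline. Keep a hormone-only control in later experiments to measure any remaining leak.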